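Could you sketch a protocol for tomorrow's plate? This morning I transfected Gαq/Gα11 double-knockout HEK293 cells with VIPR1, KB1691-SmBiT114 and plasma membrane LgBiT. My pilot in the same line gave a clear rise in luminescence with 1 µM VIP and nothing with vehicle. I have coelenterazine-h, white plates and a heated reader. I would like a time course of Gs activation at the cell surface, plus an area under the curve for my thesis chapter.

You can use the ordinary comparison of agonist with vehicle. KB1691 overstates Gs when the receptor also activates Gq/11, as VIPR1 does at the surface of wild-type HEK293 cells. Your line lacks both Gαq and Gα11, so that contribution is absent and a Gq/11 inhibitor would have nothing to remove.

1. Harvest about 24 hours after transfection. Wash and lift the cells, then spin them at 500 × g for 3 minutes.
2. Take up the pellet in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, supplemented with 5 µM coelenterazine-h.
3. Put 100 µL in each well of a white plate, allowing replicate wells for both VIP and vehicle. Let the plate equilibrate for 30 minutes at 37°C.
4. Collect baseline readings every 30 seconds for 5 minutes.
5. Add VIP to a final concentration of 1 µM, or an equal volume of vehicle, and continue at the same interval for 30 minutes.
6. Express each reading, L, relative to the average baseline of its own well, L₀. This corrects for differences in starting brightness.
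7. At every time point, compute ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle). The vehicle term accounts for drift and the disturbance of adding liquid.
8. Plot ΔLum against time and look over the whole curve. Then integrate the 30 minutes after addition, using the same window for each independent transfection.

Report that curve and its area as the Gs response, including the earliest time points. In the figure legend, give the cell genotype and VIP concentration, and say that the receptor was overexpressed, since your result describes those conditions.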